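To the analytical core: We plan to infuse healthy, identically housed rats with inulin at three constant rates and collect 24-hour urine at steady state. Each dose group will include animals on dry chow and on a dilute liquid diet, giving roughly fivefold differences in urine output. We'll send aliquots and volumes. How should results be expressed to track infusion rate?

Using those volumes means folding a second measurement, and its error, into each result. That can be a poor bargain when there is little dilution to remove, which is probably why it often weakens pesticide dose fits in uniformly kept rats.

Your diets, though, create large differences in flow within every group. Inulin is filtered and is neither reabsorbed nor metabolised, so at steady state it leaves as fast as you infuse it. Five times the urine therefore means one fifth the concentration, far beyond ordinary volume error.

Use the standard calculation. We'll multiply each concentration by its 24-hour volume and report milligrams per day for you to fit against infusion rate.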